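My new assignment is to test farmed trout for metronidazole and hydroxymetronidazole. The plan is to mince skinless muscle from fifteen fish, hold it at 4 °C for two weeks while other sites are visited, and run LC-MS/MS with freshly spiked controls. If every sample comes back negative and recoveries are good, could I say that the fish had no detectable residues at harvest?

I'd be inferring absence from tissue that had waited with nothing to stabilise it. Reactions carry on after death and can remove the very thing being sought. Thawed human brain shows this during warm Golgi-Cox staining, when self-digestion leaves few neurons to see.

My fortnight offers a comparable opportunity, so I might clear a treated farm. Good recoveries wouldn't help, as the spikes skip the wait. I could speak only for the mince on analysis day.

In eggs, refrigeration fails to preserve these compounds: about 60% of metronidazole and 75% of the metabolite disappear in a month, by an unknown mechanism, whereas −20 °C keeps both. For trout, that's grounds for suspicion only. I'll freeze single-use portions at −20 °C on harvest day. First, I'll split muscle from treated fish and compare immediate results with replicates held for two weeks at each temperature. That should show whether either kind of storage lets me trust a negative.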